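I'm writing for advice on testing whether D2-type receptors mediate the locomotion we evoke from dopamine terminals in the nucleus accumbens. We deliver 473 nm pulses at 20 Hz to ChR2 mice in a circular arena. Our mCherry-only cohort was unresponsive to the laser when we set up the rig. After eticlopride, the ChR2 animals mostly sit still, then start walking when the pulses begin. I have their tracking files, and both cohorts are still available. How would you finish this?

A quick report of "D2-independent locomotion" would credit ChR2 with walking that light delivery alone might cause. Your mCherry mice were unresponsive without eticlopride, but that may change once they receive it. Flashes might rouse a partly sedated mouse, although that explanation is untested and the evidence for the artefact comes only from raclopride.

The decisive comparison is between ChR2 and mCherry mice that are both drugged and both illuminated. Give each cohort eticlopride and vehicle in balanced order, separated by a washout. Equalise laser power and prior exposure, and record baseline, stimulation and recovery periods.

Express each response as stimulation minus baseline in centimetres per minute. Start by comparing the mCherry responses across injections. Next, subtract the mean mCherry response from the mean ChR2 response for each injection, with confidence intervals. The change in that gap from vehicle to eticlopride tests attenuation, so base your sample size on it.

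Conclude that some evoked locomotion survives only if the gap under eticlopride is reliably positive. If both cohorts walk and the gap is imprecise, report receptor dependence as unresolved.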